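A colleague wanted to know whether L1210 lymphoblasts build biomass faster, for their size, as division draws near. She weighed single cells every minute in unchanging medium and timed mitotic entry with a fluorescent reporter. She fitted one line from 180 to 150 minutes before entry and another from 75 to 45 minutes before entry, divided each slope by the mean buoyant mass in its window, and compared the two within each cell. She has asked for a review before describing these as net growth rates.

Her analysis is appropriate, and she can go ahead.

A buoyant mass slope needs extra care when it covers early mitosis. Animal cells swell after mitotic entry, and solutes accompanying the water can add mass that looks like biosynthesis. A claim about that interval calls for repeating the measurement with swelling inhibited and confirming that the inhibitor leaves translation unchanged.

Her later window, however, closes 45 minutes before entry. Both fits lie in interphase, before mitotic swelling begins, so it cannot contribute to either slope. An inhibitor arm would bring side effects of its own while controlling for something absent from her data.

She should finish the analysis in the ordinary way.

1. Align each trace to that cell's reporter-defined entry and keep the two windows she chose. Using identical windows across cells makes the rates comparable.
2. Inspect the readings for debris, a second cell in the channel or baseline drift, applying the same exclusion rules to both windows.
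3. Fit buoyant mass against time in each window, and check that the residuals show no obvious bend or jump.
4. Divide each slope by its window's mean mass. This matters most for her question, because a larger cell adds more mass per minute even when its growth per unit mass is constant.
5. Divide the later normalised rate by the earlier one for each cell, so that each cell serves as its own reference.
6. Report the mean ratio with a confidence interval, treating cells as the observations and showing whether independent cultures agree.

A ratio reliably above one means that net growth per unit mass increases between these two parts of interphase. Her wording, net growth, is right, since weighing records what the cell retains after losses such as secretion.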